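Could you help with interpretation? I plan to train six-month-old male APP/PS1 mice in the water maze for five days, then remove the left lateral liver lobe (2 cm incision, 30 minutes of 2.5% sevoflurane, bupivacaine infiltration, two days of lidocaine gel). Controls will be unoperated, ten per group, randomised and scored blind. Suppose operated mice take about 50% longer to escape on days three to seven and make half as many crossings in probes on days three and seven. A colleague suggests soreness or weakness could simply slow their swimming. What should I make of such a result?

Your colleague's suggestion can be put into numbers. For an unchanged route to take 50% longer, the mice would have to swim about a third slower, and halving crossings through distance alone would require roughly half the speed. That is a conspicuous disability, and it would have to last through day seven. Soreness after this operation is usually greatest in the first day or two, which your local analgesia covers, and mice tolerate losing the left lateral lobe, roughly a third of the liver, well. Some slowing on day three is possible, but it should be fading, so it is an unlikely explanation for a similar deficit four days later.

Your recordings can confirm this without more animals. Compare swim speed, floating time and path length to the platform, along with the proportion of each probe path spent in the target quadrant. A weak mouse that remembers takes a direct route slowly and still searches in the right place. A mouse with impaired memory travels further and searches less selectively, which is what I would expect here.

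The other limit concerns attribution. Unoperated controls let you measure the effect of the whole procedure, including anaesthesia and analgesia. Thirty minutes of sevoflurane is unlikely to produce a week-long deficit alone, but a claim specifically about surgical injury would need an anaesthesia-and-analgesia group.

I would read the result as postoperative impairment of spatial memory in these APP/PS1 mice. Report speed and path length beside latency and crossings to answer your colleague. Only substantially slower swimming, with normal path lengths and preserved target preference, would move me to a motor explanation.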